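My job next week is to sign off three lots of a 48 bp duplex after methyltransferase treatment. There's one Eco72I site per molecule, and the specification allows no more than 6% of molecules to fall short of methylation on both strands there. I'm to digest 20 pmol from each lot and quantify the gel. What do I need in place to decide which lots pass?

First I must measure how much hemimethylated DNA my own digest cuts. I'll order both strands with and without 5-methylcytosine at the central CpG, keeping the real flanks, and anneal all four pairings. Each control and each lot gets 36 units per 20 pmol for 16 hours at 37 °C, followed by a 20% polyacrylamide, 8 M urea gel.

In duplexes this short, that treatment cuts all the unmethylated DNA and hardly any fully methylated DNA. Either singly methylated pairing is cut in part. If I passed everything showing under 6% cleavage, I'd be crediting half-finished survivors as good product.

Provided my unmethylated control cuts to completion, each lot's defective share lies between its cut fraction C and C/h, where h is the fraction of hemimethylated control cut. If h came out at 0.5, I could tolerate only 3% cleavage.

I won't swap in a native gel. Whether the partial cutting reflects nicks or double-strand breaks is unsettled, and nicked molecules would look whole without urea. I'll sign only for lots with C/h at or below 0.06.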